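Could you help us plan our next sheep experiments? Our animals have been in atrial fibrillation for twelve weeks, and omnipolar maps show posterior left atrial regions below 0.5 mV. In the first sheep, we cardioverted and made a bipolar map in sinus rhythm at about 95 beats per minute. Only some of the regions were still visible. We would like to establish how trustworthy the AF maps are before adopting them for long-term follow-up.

Maps like yours can arise when tissue activates normally with long rests between beats but loses voltage when hurried. Sinus rhythm cannot separate that from artefact. After cardioversion, map at 600 ms, then 250 ms, using one pacing site and unchanged settings while watching pressure and confirming 1:1 capture. Score AF regions as fixed (low with slow pacing), functional (low only with fast pacing) or unconfirmed (normal with both). Report (fixed + functional) / all regions tested. Transfer to sheep is uncertain, so verify that fast-paced voltages match AF better.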